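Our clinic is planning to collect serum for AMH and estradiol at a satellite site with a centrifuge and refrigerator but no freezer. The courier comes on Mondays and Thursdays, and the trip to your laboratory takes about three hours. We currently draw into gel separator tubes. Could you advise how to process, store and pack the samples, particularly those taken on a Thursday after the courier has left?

Spin the samples on site, transfer the serum off the gel and keep it at 2 to 8 °C. Let the tubes clot upright for 30 minutes, then centrifuge within two hours of collection, typically at 1,300 to 2,000 g for ten minutes. Transfer about 1 mL into a labeled screw-capped polypropylene tube, since prolonged gel contact can lower some steroid results.

Thursday afternoon samples will wait about four days. That is generally fine for AMH, which is stable for around five days refrigerated on common automated assays. Estradiol is the limiting test, because some manufacturers allow only two days while others allow longer, so confirm our assay's limit with us before starting.

If it is two days, book estradiol draws for Wednesday, or for Monday or Thursday before pickup. For unavoidable late Thursday draws, arrange an extra courier or send the patient to the main site. A small freezer at minus 20 °C, without automatic defrost, is the best longer-term alternative, with those samples shipped frozen. Estradiol for IVF monitoring needs same-day delivery regardless.

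Pack tubes upright in a leakproof bag with absorbent material, inside a rigid insulated box meeting UN3373 requirements where applicable. Add cold packs, separated from the tubes. Record collection and separation times, and use a minimum/maximum thermometer to check the refrigerator over weekends.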